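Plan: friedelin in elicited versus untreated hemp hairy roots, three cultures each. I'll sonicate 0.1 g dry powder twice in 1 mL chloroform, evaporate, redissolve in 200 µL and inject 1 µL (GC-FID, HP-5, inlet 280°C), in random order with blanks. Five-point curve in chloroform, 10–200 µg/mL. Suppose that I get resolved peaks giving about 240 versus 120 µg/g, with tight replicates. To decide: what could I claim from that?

Your numbers sit comfortably on the curve. At 120 and 240 µg/g, 0.1 g taken into 200 µL gives 60 and 120 µg/mL. Friedelin is also stable enough to run underivatised with a 280°C inlet.

The main thing I'd consider is that your standards are in clean solvent, while root extract can mask active sites in the inlet and improve transfer of a late-eluting compound. Incomplete extraction would bias the result the other way. Both could shift the absolute values, but they should act similarly on two sets of the same tissue. Creating a twofold difference would take a large treatment-specific bias, which is unlikely for a fairly unreactive ketone at these concentrations.

Chloroform can also evaporate from a 200 µL sample, and you mention no internal standard. However, the elicited vials would have to lose half their volume selectively, which random order and tight replicates argue against.

You can claim that elicited roots contained about twice as much friedelin per gram of dry weight under these conditions, taking the peak as identified by its match to your standard. Report 240 and 120 µg/g as extractable contents, uncorrected for recovery. To claim twice the yield per culture, you would also need the total dry weights.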